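A bacterial streak grows right beside an antibiotic-producing colony, yet disappears farther across the plate. The reason is unknown. Anyone who measures only the gap next to the colony records zero, and loses an active strain.

In chromosome mapping, fragile DNA-protein particles are cut into unusually small pieces. Software that accepts only standard lengths drops them, and occupied regions appear bare. In each case, looking typical has been made a condition of being counted.

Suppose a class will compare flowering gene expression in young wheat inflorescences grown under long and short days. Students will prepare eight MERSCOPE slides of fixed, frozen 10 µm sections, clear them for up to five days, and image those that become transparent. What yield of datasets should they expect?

Again, appearance decides what gets examined.

| Case | Requirement | Real case excluded |
|---|---|---|
| Antibiotics | Adjacent gap | Distant inhibition |
| Chromosomes | Standard length | Fragile particle |
| Wheat | Transparency | Usable, visible section |

The class should expect no datasets under this rule, and may wrongly blame its technique. Wheat does not clear fully, probably because cell walls remain, yet it can give good transcript data.

Students should instead judge readiness by fluorescence. Before hybridization, they should take matched autofluorescence images on either side of a 3–8 hour photobleach. Embedded sections need one day with proteinase K at 47 °C, followed by one to four days without it at 37 °C. On imaging day, students should inspect background again, bleach for 3 further hours if it is bright, and load when DAPI-stained nuclei stand out.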